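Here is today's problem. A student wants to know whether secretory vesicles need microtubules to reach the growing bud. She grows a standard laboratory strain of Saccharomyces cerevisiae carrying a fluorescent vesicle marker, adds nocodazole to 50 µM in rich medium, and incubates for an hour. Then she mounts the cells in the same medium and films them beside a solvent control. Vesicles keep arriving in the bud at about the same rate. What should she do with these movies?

Compare delivery in treated and control cells at the dose she has already used. Count arrivals per minute over whole recordings, match the bud sizes, and report the difference with its uncertainty across independent cultures.

Now, when would I distrust 50 µM? I would distrust it if someone borrowed it for a filamentous fungus and filmed within minutes of mounting. In Podospora, bundles withstand 175 µM, and clearing them immediately takes around 350 µM. Cargo might keep riding the survivors, so you would first titrate into the hundreds of micromolar against labeled tubulin. The evidence there is slim and labs disagree, so check it yourself if you ever work on such a fungus.

But look at her organism. This is budding yeast, the very species for which that dose is standard, and she gave it an hour. Raising it sevenfold would only invite precipitation and side effects. She can include the routine tubulin stain to confirm that her batch of drug worked, and then draw the ordinary conclusion: vesicle delivery under these conditions does not require microtubules.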